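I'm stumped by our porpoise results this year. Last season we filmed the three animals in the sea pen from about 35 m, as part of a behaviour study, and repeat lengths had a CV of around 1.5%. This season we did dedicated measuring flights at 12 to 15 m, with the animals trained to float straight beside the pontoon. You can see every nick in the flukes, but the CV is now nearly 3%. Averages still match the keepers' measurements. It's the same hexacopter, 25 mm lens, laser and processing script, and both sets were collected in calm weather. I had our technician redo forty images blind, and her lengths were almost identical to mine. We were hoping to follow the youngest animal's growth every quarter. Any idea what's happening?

Flying lower is the most likely cause, because the same height error becomes a larger share of the range. A 1.5% CV at 35 m corresponds to about 0.5 m, and 3% at 13 m to about 0.4 m, so both seasons fit much the same ranging error. That is plausible even for a laser rated at 0.1 m, since tilt and faulty returns over water add error that sharper images cannot remove. Your technician's lengths would match because she used the same heights.

The pontoon may contribute if the laser sometimes hits the deck or a keeper, so look for steps in the raw trace and station the animals a few metres out. Drooping tails are less likely, since they would shorten your averages.

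To check, measure a fixed length of pontoon in this year's images. If it varies in step with the porpoises, scale is responsible. Then fly ten separate hovers each at 15 and 35 m over a floating 2 m pole.

I would return to about 35 m, check the camera and laser clocks, correct for tilt if the laser is fixed to the airframe, and use the median height over a few steady seconds. Going much higher may gain little, since pixel error matters more on such small animals. If you prefer the close views, scale from the pole floating beside the animal instead.

Quarterly monitoring is still realistic. At 1.5%, averaging ten independent hovers of a 1.3 m porpoise gives a standard error near 0.6 cm, so growth of 2 to 3 cm should show. Measure a fully grown animal or the pole each session as a control.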